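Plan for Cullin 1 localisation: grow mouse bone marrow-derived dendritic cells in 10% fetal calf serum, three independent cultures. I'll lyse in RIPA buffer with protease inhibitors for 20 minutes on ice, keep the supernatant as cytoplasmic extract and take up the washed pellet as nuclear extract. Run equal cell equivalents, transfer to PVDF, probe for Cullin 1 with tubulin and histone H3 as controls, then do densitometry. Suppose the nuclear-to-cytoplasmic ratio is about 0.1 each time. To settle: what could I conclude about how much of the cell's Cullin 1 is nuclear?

Let's follow a nuclear Cullin 1 molecule into the tube. For our ratio to mean anything, it must stay in the nucleus while the plasma membrane dissolves. But RIPA normally contains deoxycholate and SDS alongside a nonionic detergent, and it is a whole-cell extraction buffer. Twenty minutes on ice disrupts the nuclear envelope and releases soluble and loosely bound nuclear proteins. Our supernatant therefore contains cytoplasm plus much of the nucleus, while the pellet holds mostly chromatin and other insoluble material.

How much would that matter? A ratio of 0.1 puts about 9% of the signal in the pellet. If half the Cullin 1 were nuclear and RIPA released about four-fifths of that, we would get the same result. Such extraction is entirely plausible for a largely soluble ligase scaffold.

Would our controls warn us? Tubulin would be in the supernatant, and H3 could stay largely with the pelleted DNA, so the blot could look clean despite extensive nuclear leakage. Three cultures would simply reproduce the same extraction.

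We could conclude only that about 9% of the recovered Cullin 1 is RIPA-insoluble. The nuclear share could be much higher, and these data cannot determine it. To measure it, we should use brief hypotonic or carefully titrated digitonin lysis, check for intact nuclei, and add a soluble nucleoplasmic marker to detect leakage. Because even gentle isolation can lose nuclear protein, we should confirm the distribution by confocal immunofluorescence of fixed cells with a validated antibody.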